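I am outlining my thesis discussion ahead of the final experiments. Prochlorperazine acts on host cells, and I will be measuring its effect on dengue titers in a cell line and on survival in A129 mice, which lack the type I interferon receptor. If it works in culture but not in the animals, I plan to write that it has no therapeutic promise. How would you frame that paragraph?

Letting the animal result overrule culture is customary, but assumes that the drug works in that strain's cells. Trifluoperazine inhibits dengue in wild-type macrophages yet fails in receptor-deficient AG129 macrophages and mice, perhaps because it requires interferon signaling. Your drug might do so in A129.

Before writing, test prochlorperazine against vehicle in viable, productively infected A129 and wild-type macrophages, reading viral RNA and titer. If A129 cells respond and mouse exposure is adequate, argue against the drug. If only wild-type cells respond, write that efficacy remains unresolved and propose primary human cells next.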